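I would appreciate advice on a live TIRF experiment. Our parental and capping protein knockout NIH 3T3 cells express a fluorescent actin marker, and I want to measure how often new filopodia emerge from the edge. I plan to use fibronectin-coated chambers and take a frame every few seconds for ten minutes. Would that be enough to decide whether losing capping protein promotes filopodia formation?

Your timing is a reasonable start, but you need chambers without fibronectin as well. On that coating, these knockouts assemble extra stress fibers and large focal adhesions and do not display their filopodia phenotype. On poly-L-lysine or plain glass, they put out filopodia in abundance. Longer or faster movies on fibronectin would still point you toward the wrong answer.

Set up four conditions: each line on poly-L-lysine, and each on fibronectin applied at 20 µg/mL for an hour. Use one serum concentration, and stagger seeding so that every recording starts equally long after plating. Change medium very gently, because the knockouts come off poly-L-lysine easily.

Count an event only when a projection grows out from the edge. Strands left as the edge pulls back are retraction fibers, and your movies let you exclude them. Express events per length of edge per minute, then compare the genotypes on each coating separately.

If the knockout rate is clearly higher on poly-L-lysine, conclude that capping protein loss promotes filopodia there, even if fibronectin shows no difference.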